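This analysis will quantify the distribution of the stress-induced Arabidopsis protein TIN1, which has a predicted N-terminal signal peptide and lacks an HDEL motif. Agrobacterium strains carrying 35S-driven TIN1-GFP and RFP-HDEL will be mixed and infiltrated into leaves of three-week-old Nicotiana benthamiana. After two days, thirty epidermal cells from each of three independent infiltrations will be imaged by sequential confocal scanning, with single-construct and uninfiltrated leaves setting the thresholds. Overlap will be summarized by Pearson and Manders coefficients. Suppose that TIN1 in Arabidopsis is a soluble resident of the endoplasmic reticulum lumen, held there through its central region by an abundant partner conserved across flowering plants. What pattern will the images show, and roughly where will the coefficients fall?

I am relying on a leaf assay that works best for proteins carrying their own sorting signals. TIN1 borrows its retention from a partner, so that partner must exist in Nicotiana and have spare capacity. Since it is conserved and abundant, both conditions are plausible.

Could 35S expression saturate it? Some fusion might escape, but secreted GFP fluoresces poorly in the acidic apoplast, and vacuolar GFP is also faint in light-grown leaves. Escape would have to be extensive to displace the ER as the dominant signal. The central binding region should also be unaffected by a C-terminal tag, which leaves the signal peptide free.

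Misfolding could hold a fusion in the ER too, but native TIN1 is stipulated to live there, so this would not give a false location. It only means the images cannot establish the retention mechanism.

I expect TIN1-GFP to follow RFP-HDEL through the cortical polygonal network, cytoplasmic strands and a ring around the nucleus, with little nucleoplasmic or apoplastic signal. In cells expressing both, I roughly estimate Pearson values of 0.7 to 0.9 and both Manders coefficients at 0.8 to 0.95, with noise and ER movement between scans keeping them below 1.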